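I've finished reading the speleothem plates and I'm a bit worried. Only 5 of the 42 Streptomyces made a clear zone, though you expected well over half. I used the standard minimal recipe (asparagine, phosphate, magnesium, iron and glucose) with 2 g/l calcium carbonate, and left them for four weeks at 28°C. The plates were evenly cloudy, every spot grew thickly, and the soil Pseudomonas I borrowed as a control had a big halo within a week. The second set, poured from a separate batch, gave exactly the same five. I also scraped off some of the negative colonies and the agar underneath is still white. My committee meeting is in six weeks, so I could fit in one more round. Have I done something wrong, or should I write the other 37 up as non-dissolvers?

Your technique looks sound, given the control and the matching repeat, but don't call the 37 non-dissolvers until you've tested them without glucose. My expectation should have allowed for the recipe.

On minimal agar, glucose can give cave Streptomyces thick growth while suppressing clearing, enough to hide most dissolvers. Why is unknown. My next suspect is the asparagine, whose breakdown releases ammonia and can cancel out acid. Phosphate may also reprecipitate calcium. Pseudomonas readily oxidises glucose to gluconic acid, so its halo only shows that the plates can clear.

For the last round, spot all 42 on the same base with no glucose and with the usual amount, since a few may need sugar. If space allows, also try one-tenth glucose, and 0.5 g/l ammonium sulfate in place of asparagine. Hundredth-strength nutrient broth set with agar and 2.5 g/l chalk is another option, but add 2 g/l glucose, since on that base sugar promotes clearing. Pour thin plates, include the Pseudomonas and uninoculated controls, and read weekly for four weeks, looking underneath even faint growth.

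Meanwhile, put bromothymol blue on the old plates. Agar more alkaline under colonies than away from them would implicate ammonia. Clearing on the new plates will show which change matters, though ammonium uptake itself generates acid.

If you start this week, you'll finish before the committee meets. Report the fraction positive on each medium and on at least one, and any remaining negatives as showing "no visible clearing under the conditions tested". Your five positives stand either way.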